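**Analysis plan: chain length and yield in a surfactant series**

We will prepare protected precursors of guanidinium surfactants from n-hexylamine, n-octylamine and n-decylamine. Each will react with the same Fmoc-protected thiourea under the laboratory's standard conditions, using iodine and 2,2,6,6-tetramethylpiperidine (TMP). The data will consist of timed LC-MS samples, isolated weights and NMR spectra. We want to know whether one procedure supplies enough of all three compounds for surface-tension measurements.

All three nucleophiles are unhindered primary amines, which settles the choice of base. Had the series included a secondary amine such as a morpholino NH, TMP could have intercepted the carbodiimide and depressed that yield, and we would have substituted a large excess of N-ethylmorpholine. Primary amines capture the intermediate efficiently with TMP present, so the standard conditions stand and the yields can be compared directly.

We will hold concentration, temperature and reagent equivalents constant, sampling after 15, 30 and 60 minutes and onward until no thiourea remains. Product will be assigned by a neutral mass of amine + thiourea − 33.99 Da. A species 15.98 Da below the thiourea will be recorded as urea from moisture, and one 222.07 Da below the product as Fmoc loss.

After a thiosulfate wash and chromatography, NMR will establish purity. Percentage yield will be calculated as 100 × moles of pure product / moles of limiting reagent. We will adopt the procedure for the whole series if every compound is obtained in the quantity the measurements require.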